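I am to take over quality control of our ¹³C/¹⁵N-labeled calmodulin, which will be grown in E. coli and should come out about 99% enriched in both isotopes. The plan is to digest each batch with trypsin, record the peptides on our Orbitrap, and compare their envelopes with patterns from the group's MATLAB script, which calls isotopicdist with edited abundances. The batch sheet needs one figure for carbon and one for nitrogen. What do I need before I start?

First I need calculated masses I can trust. Close to full labeling, edited isotopicdist can put peptide peaks more than 5 ppm out, and I could easily mistake that for Orbitrap drift. Widening the tolerance would hurt, because exchanging ¹³C for ¹⁵N keeps the envelope's shape and barely moves its centroids, so a wrong pair could win.

I'll simulate each peptide at 100% enrichment. Its lightest peak should equal the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. I'll also compare centroids with js-emass at 99%. If both agree well within 1 ppm, the script stays. Otherwise I'll move to js-emass and redo the 100% test.

Then I'll scan both enrichments in 0.1 percentage point steps, matching within 1 ppm and minimizing root-mean-square intensity error.

This fit works for labeled ubiquitin on an FT-ICR, but it is unproven on an Orbitrap. I'll start with it, confirm 1 ppm accuracy on calibrants, and sign off a batch only when several large, intense peptides give sharp, consistent minima.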